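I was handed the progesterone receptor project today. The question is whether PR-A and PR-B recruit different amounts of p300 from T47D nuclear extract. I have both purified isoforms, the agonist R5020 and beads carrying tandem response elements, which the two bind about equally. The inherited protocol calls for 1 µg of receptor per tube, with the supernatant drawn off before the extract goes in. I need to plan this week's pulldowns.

I can't assume 1 µg suits both. More receptor can bring down less coactivator, even with unfilled DNA and the supernatant gone, and equal binding doesn't imply equal optima. I don't know that PR does this, so I'll look. I'll carry each isoform through the finished protocol at zero and at doublings from 0.06 to 4 µg, blotting for SRC-1 so that p300 doesn't steer my choice. Each gets its lowest dose with nearly maximal SRC-1 above background, and I'll extend the range if either end wins. Then I'll compare p300 at those doses, however unequal.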